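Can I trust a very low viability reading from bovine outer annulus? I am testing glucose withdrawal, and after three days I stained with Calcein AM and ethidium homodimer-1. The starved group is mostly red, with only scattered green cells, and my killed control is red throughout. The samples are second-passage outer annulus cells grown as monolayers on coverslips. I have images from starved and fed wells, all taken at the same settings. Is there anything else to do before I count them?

You can go ahead and count. Low readings from outer annulus deserve suspicion when the cells are still inside their dense native matrix. There, even in finely cut tissue, Calcein AM may fail to label living cells while ethidium marks the dead, so a sample that is about 90% alive can appear almost wholly dead. The remedy in that case is Collagenase P before staining (1 mg/mL, 1 hour, 37°C), with fresh live tissue from each region as a check, since a killed control cannot expose missing green signal.

Your cells, however, are monolayers on coverslips. They are bathed directly in the dye, with no dense tissue for it to cross. Collagenase would gain you nothing and might detach them.

Count at least three fields per coverslip, calculate 100 × green/(green + red), and compare the groups across independent cultures. Your fed wells serve as the live control. As with any adherent culture, dead cells can wash away, so report the figure as viability among attached cells. You can read the red staining as real cell death.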